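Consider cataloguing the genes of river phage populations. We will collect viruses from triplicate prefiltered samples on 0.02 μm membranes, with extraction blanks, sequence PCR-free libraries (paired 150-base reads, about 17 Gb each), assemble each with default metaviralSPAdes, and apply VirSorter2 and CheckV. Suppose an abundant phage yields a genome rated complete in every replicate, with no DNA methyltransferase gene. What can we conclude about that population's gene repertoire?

Your readout is the absence of a recognisable gene from one assembled sequence, so it helps to consider what that sequence represents. An abundant river phage is usually a mixture of related strains sharing a backbone but differing in accessory genes. metaviralSPAdes simplifies the assembly graph and seeks a well-supported path through it, so minority alternatives can be discarded or left as short fragments that VirSorter2 may miss. CheckV judges completeness from terminal repeats or expected length, and cannot tell whether other strains carry additional genes.

Suppose a fifth of the particles carried a methyltransferase in a variable region. It could be sequenced deeply, yet the majority path would still close into a complete genome without it. That is exactly what you would see if no particle carried it. The triplicates would agree because the same strain mixture meets the same algorithm, and neither blanks nor PCR-free libraries address this. The risk is substantial, since methyltransferases are often gained, lost and exchanged during conflict with host restriction systems, and even minority carriage would overturn a claim of absence.

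Annotation could also miss a divergent methyltransferase. Profile and structure searches should make this the smaller risk, as the main families retain recognisable motifs and folds.

You can conclude that the assembled consensus, probably representing the dominant type, has no recognisable methyltransferase. You cannot conclude that the population lacks one, and its full repertoire is probably larger than that genome suggests. Map the reads back and look for coverage dips, clipped reads and mates leading into alternative sequence. Search the unsimplified graph, short contigs and unassembled reads for methyltransferases, then test their linkage to this backbone. Long reads from the same DNA, examined individually, or PCR across variable regions would best establish carriage. If nothing appears, report absence down to the strain frequency your coverage could detect.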